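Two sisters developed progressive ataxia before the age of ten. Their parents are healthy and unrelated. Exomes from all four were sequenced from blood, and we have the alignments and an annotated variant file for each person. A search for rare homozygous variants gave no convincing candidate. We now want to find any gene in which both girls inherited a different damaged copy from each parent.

A filter demanding one paternal and one maternal variant can report nothing even when both causal alleles were called in both sisters.

To see why, consider that a genotype is inferred from reads. Near homopolymers and other repeats, slippage and ambiguous alignment can leave a carrier uncalled or labeled homozygous reference. Suppose each parent's allele is missed independently with probability m. Both are called with probability (1 − m)², so the filter loses 1 − (1 − m)², or about 2m, of the true pairs detected in the children. Allowing missing genotypes does not rescue false reference calls.

That loss comes entirely from making parental calls a condition of entry, which leads to this procedure.

1. List every gene, whether linked to disease or not, in which the sisters share at least two rare heterozygous coding or splice-region variants.
2. Label each variant as called in the father, mother, both or neither. Rank pairs with one from each parent first, but retain unassigned variants.
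3. Inspect all four alignments at every unassigned site, regardless of genotype quality. The same mutation is very unlikely to arise twice, leaving a missed call, an artifact or parental mosaicism. Compare alternate read counts, depth, strand balance and nearby indels. Parental reads resembling the daughters' support inheritance, poor coverage settles nothing, and the same signal in unrelated samples suggests an artifact.
4. Reject on inheritance only with read support, as when a healthy parent clearly carries both variants and penetrance is complete. One database homozygote beside a repeat is also insufficient, because databases suffer the same errors.
5. Confirm variants and segregation by Sanger sequencing, and test suspected splice effects in RNA.

The practical evidence is one family, so m is unknown. Gauge the problem by counting well-supported shared variants called in neither parent, inside and outside repeats. Alleles missed in the sisters stay lost, and deletions need their own search.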